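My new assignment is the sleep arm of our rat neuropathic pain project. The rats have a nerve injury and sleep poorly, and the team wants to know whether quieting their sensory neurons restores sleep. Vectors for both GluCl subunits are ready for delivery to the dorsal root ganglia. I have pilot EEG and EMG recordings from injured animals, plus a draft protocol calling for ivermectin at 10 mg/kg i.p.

Most people would start by giving each rat vehicle and then ivermectin, and looking for better sleep. My worry is that the drug could push the other way. Mice given 10 mg/kg can stay awake longer and lose NREM and REM sleep even without a functional channel. If that happens in rats, real relief could look like failure, or silencing could appear to worsen sleep.

Simply minimizing the dose is no answer. In mice, 5 mg/kg appears usable, but half that may leave sleep untouched with both subunits in place. This is slender guidance, and I cannot assume it carries over to rats or sensory neurons.

I will therefore prepare a comparison group with the same injury and surgery but only β, which makes no channel by itself. After a full day of baseline EEG/EMG, they will get a candidate dose, initially 5 mg/kg, and at least two days of recording. I will keep a dose only if no state shifts and the confidence intervals rule out changes on the scale of the improvement we hope for. I also have to show that it quiets the targeted neurons in α-plus-β rats, which I will do by electrophysiology on day two.

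With that settled, all rats will receive vehicle before ivermectin, matched for circadian time. Recordings will last four days, with each day's light and dark halves analyzed on their own, because I do not know when a benefit would appear.

I will compute (ivermectin − vehicle) for α-plus-β rats and take away (ivermectin − vehicle) for β-only rats. The group × treatment interaction tests whether silencing adds anything beyond the drug.

If we go on to study recovery from sleep deprivation, the β-only rats must go through that with ivermectin as well. Their passing the baseline check would not tell me how the drug acts under that strain.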